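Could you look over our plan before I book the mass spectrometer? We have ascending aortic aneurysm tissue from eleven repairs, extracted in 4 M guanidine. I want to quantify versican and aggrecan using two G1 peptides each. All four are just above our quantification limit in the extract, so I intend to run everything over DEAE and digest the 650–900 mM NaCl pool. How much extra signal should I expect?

All four of your peptides lie in G1, which proteases in aneurysmal wall cut away from the glycosaminoglycan-bearing region. Those fragments elute before your pool, so expect less signal, possibly below your quantification limit. Proteoglycans as a class gain only about threefold, and background removal is unlikely to repay the G1 you discard.

Keep your four assays on unfractionated extract. Before committing more material, fractionate portions from a few patients, saving the flow-through and early peak too. Deglycosylate and trypsinise identically, then inject equal peptide amounts. With comparable response, pool/extract is approximately G1 recovery divided by total protein recovery. If you retain a fifth of the protein, you must retain over a fifth of G1 to gain anything. Existing evidence is too sparse to predict your particular peptides' losses.

For chain-bearing forms, try G3 peptides alongside G1 in the pool. G3 tends to rise, though less certainly, and summing the domains could conceal both movements. Finally, confirm by immunoblot that versikine favours the extract and early peak while large versican favours your pool.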